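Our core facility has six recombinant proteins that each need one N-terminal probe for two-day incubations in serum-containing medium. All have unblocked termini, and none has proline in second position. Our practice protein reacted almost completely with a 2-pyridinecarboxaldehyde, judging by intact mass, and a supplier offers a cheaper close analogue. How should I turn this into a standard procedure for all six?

Standardize a small screen, and let it pick the reagent. Success on your practice protein may not transfer, and close analogues can differ between keeping most of their label for a week and shedding most within days.

1. Test all six against both analogues, a triazolecarbaldehyde and an oxazoline, remembering that oxazolines also modify lysines. Incubate 50 µM protein with 100 equivalents at 37 °C for 23 hours in phosphate at pH 7.5.
2. Measure intact masses, dialyze for 24 hours at 4 °C, and measure again.
3. Treat lasting extra labels as a warning about the singly labeled material. Map it by digestion and tandem mass spectrometry, or reject that pairing. Even your aldehydes can attach persistently outside the terminus and lysines, although too few proteins have been examined to say how commonly.
4. Track retention under dialysis in storage and at 37 °C. Because your medium is rich in protein, also challenge with 1,000 equivalents of a dipeptide.
5. Rank reagents by correctly sited single label at 48 hours, and recheck with the real probe.

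Adopt one reagent only if all six proteins pass with it.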